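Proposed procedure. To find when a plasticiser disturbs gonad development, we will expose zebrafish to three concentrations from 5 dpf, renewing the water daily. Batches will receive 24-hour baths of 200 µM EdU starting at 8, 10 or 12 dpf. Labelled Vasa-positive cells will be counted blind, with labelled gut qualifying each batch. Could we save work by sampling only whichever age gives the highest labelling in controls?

Reviewer's comments. The schedule would rest on a readout with two requirements: cells must copy their DNA, and must use an outside compound to do it. Such readouts overlook whatever meets only the first. The biotin-tagging enzyme AirID similarly looks dead when judged by whether it tags itself, possibly because it lacks accessible attachment sites.

Your controls might show no peak at all, leaving no signal for the chemical to reduce, and it could be wrongly cleared. Larval germ cells can multiply throughout these ages without labelling by immersion, perhaps because they incorporate EdU poorly. Bright gut, or even bright gonadal soma, cannot qualify a batch. Not every laboratory finds this, so test it while choosing the age.

1. Count control germ cells every two days from 8 to 14 dpf, with EdU alongside. Reject EdU if numbers climb without labelling.
2. Stain siblings for phospho-histone H3, which requires no uptake, with tyramide detection and Vasa.
3. Include all germ cells with signal throughout the nucleus. Around half may qualify at 10 dpf, but far fewer at 8.
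4. Choose the age from this relative index, and match stages closely across concentrations.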